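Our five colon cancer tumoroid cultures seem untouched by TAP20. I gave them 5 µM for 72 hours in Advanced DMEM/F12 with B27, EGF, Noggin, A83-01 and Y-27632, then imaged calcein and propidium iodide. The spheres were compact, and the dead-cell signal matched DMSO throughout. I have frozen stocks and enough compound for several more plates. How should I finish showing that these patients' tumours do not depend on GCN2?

For now, write “no killing detected in the presence of Y-27632; sensitivity undetermined.” That survival supplement can erase the central cell death TAP20 otherwise produces within three days. Support for this is limited and findings vary between laboratories, so spend your next plates testing it.

Grow each culture for roughly three days, wash, and divide it among DMSO, TAP20, DMSO plus Y-27632, and TAP20 plus Y-27632. Keep your rich base medium, because a compact core already has a restricted nutrient supply. Both DMSO groups should remain healthy and similar in size and compactness.

After 72 hours, outline cores and rims separately. Subtract area times mean background from each region's integrated propidium iodide density. An increase over matched DMSO that occurs only without Y-27632 means the supplement hid the response. Follow up with cleaved PARP staining.

Obtain TP53 status and run known responsive, wild-type spheres alongside, since mutants may survive regardless. For persistent negatives, verify that TAP20 prevents ATF4 induction during starvation. Glutamine deprivation is only an exploratory killing assay, as labs disagree on whether blocking GCN2 then harms or protects cells.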